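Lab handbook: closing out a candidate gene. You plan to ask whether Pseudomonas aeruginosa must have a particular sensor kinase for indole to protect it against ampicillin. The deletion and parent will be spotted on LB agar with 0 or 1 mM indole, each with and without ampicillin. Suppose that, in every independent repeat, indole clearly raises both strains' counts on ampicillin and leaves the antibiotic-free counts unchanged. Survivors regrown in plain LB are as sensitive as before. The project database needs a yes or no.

A mutant's response to indole can depend on the concentration offered. In P. aeruginosa on ampicillin agar, strains lacking oprM, mexB or ampC go unprotected at one concentration while being protected at another. That is why a mutant showing no protection needs lower and higher doses before its gene is called required.

Your deletion, however, is protected at the concentration you chose. There is no negative result to misread, and no outcome at another dose could undo the protection seen without the gene. Finish the ordinary analysis with the plates you have.

1. Convert the 24-hour counts to colony-forming units per millilitre. Spots counted at different dilutions must be on a common scale before you compare them.

2. For each strain and indole condition, divide the value with ampicillin by the value without it. This separates survival of the antibiotic from differences in how many viable cells were spotted.

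3. Enter any empty spot as a detection limit. A zero would imply more precision than the assay has and could produce an infinite fold change.

4. Compare the deletion's fraction at 1 mM with its own fraction without indole in each repeat. A consistent increase is what defines protection. Show the parent alongside, because its response confirms that the assay worked.

5. Attach the regrowth result. Survivors that return to their earlier sensitivity argue against stable resistance as the source of the extra colonies.

6. Word the conclusion around necessity. A gene can contribute to an effect that still occurs in its absence, so avoid saying that the kinase plays no part.

Enter "No, not strictly required; the deletion is protected at 1 mM indole," and move on to the next candidate without pouring further plates.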